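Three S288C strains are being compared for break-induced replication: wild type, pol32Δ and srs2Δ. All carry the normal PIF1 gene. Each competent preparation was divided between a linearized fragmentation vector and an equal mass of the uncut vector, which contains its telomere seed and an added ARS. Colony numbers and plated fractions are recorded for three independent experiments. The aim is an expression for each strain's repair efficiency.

Colony yield is the product of DNA delivery and the chance that delivered DNA becomes established. After correcting for fractions plated, linear DNA gives L = kCE and the circle gives P = Cm. Here C is competence, E is repair efficiency, m is circle establishment and k is a constant.

Thus L/P = kE/m, which compares strains fairly when m is shared.

In pif1-m2, a seed-bearing circle can have m near zero, requiring a seed-free control throughout. These strains all have normal PIF1, and such a circle transforms them successfully. Keep the uncut control, calculate L/P, and compare each mutant with wild type.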